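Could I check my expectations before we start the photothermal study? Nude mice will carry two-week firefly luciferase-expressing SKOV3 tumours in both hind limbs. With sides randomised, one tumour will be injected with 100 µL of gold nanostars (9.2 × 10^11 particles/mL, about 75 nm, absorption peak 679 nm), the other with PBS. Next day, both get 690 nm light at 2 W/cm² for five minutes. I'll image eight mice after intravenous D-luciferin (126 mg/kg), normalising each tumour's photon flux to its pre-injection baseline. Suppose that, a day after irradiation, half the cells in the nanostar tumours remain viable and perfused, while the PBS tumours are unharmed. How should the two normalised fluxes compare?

Using photon flux as a measure of viable cells was established in ordinary tumours, and it relies on the same fraction of light escaping at every session. Your baseline corrects for cell number and depth, but it is taken before you add a strong absorber to one side. Firefly luciferase at body temperature emits broadly around 610 nm, and the photons that escape tissue are mostly those above 600 nm. These overlap the broad absorption band of your nanostars.

Whether that matters depends on the dose. You are injecting about 9 × 10^10 particles, each with an absorption cross-section of very roughly 10^-11 to 10^-10 cm² at these wavelengths. Spread through a tumour of perhaps 0.2 mL, they would add roughly 5 to 50 per cm to an absorption coefficient that is normally about 1 per cm or less. Over a few millimetres, with scattering lengthening the paths, that could dim the signal severalfold. Pooling or leakage would lessen the effect, but particles this large mostly stay put for days, and they don't disappear when cells die.

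Heat can also inactivate luciferase in surviving cells, although a day allows substantial resynthesis, so I would expect that to be the smaller effect.

The nanostar tumours should therefore show well under half the normalised flux of the PBS tumours, overstating the kill. The exact ratio will depend on how the gold is distributed. Image again after injection, just before irradiation, to measure the dimming and obtain a better baseline, and include nanostar-injected tumours that receive no laser. Because heating may reshape or redistribute the particles, that correction will be approximate, so confirm the surviving fraction by histology or viable cell counts.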